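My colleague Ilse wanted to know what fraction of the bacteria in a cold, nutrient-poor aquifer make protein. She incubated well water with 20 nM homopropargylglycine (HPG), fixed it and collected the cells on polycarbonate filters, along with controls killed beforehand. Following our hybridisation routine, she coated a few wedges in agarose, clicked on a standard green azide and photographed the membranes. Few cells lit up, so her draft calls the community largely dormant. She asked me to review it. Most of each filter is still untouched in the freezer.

Repeat the staining on uncoated wedges with picolyl azide before calling anything dormant. Slow cells incorporate little HPG, and Ilse's routine makes them hard to see. Agarose applied before clicking roughly doubles background, while standard azide can miss about half the active cells that copper-chelating picolyl azide reveals.

She should incubate each wedge in 300 µl of fresh copper click mixture with 5–10 µM Alexa Fluor 488 picolyl azide for 30 minutes, in darkness at room temperature. Three washes in about 20 ml of ultrapure water and 10 minutes of drying at 37 °C follow. Any agarose for hybridisation goes on after that.

Next, she should dry the wedge face down on a slide thinly coated with 3% gelatine and peel away the membrane, which cuts background about threefold. At one fixed exposure, she can then score at least 800 DAPI-stained cells per replicate, with a threshold that passes under 2% of killed cells.

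These gains rest on limited marine work, so she should stain spare groundwater wedges both ways and count cells before and after transfer.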